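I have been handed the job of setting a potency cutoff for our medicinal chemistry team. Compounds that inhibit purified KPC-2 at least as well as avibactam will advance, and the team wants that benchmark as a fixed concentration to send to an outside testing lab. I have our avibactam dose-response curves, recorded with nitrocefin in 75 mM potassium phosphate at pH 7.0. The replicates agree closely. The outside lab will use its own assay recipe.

I should remeasure avibactam in 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA at pH 7.0, and ask the outside lab to match those conditions. Phosphate is itself a competitive inhibitor of KPC-2, with a Ki around 7 mM, so our IC50 is probably severalfold too high. If I send that number to a lab using dilute buffer, compounds weaker than avibactam could pass. Close replicates offer no protection, since every well carried the same competitor.

Before fixing the cutoff, I will run replicated nitrocefin saturation curves at 10, 25, 50 and 100 mM of each buffer. Salt also alters rates, so I will use NaCl to equalize I = ½Σcz², summing concentration times squared charge over all ions. A global fit to v = Vmax[S]/(Km(1 + [B]/Ki) + [S]), with [B] as buffer concentration, will show whether my working buffer lies well below its Ki.

The bias depends on conditions, so I won't simply divide the old IC50 by a factor. I will also keep phosphate from stocks under 0.5 mM.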